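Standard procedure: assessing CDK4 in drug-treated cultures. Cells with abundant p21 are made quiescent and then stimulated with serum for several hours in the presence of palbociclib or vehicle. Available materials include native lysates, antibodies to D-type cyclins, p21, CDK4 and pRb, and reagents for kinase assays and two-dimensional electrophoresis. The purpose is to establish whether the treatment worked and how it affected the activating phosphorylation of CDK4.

A quick cyclin D1 pull-down can make an effective dose look inactive. The drug should wash away, and it apparently leaves active CDK4 p21-free, although most complexes carry p21 beforehand.

1. Titrate on whole-lysate phospho-pRb T826 divided by total pRb, at a G1 time established by DNA labeling. This reports inhibition inside cells.
2. Divide each lysate among cyclin D1, cyclin D3 and p21 precipitations, because cyclin and p21 antibodies cannot substitute for each other. Measure activity, CDK4, cyclin and p21.
3. Calculate activity per CDK4 and the T172-phosphorylated fraction (most acidic two-dimensional spot divided by total CDK4). Record recovery, since normalization conceals redistribution.
4. Expect both values to persist in cyclin precipitates and drop in p21 precipitates. Keep the dose if cellular phospho-pRb is suppressed. The p21 decrease alone is nonspecific, as CDK2 or CDK7 inhibition also causes it.
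5. Include roscovitine throughout stimulation to prove that cyclin-bound phosphorylation loss is detectable.
6. Precipitate cyclin D1 after p21 depletion to test whether activity remains, because the evidence is qualitative and from one line.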